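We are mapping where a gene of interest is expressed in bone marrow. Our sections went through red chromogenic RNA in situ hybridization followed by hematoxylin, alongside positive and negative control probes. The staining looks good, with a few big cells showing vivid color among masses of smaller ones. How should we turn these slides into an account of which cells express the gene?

Most people would start by tallying red cells under ordinary transmitted light. That finds your big, vivid cells, but probably makes expression look too restricted. Their small neighbors are mostly nucleus, and closely packed hematoxylin-stained nuclei can bury a few red dots.

The essential addition is to examine these very slides in fluorescence before declaring anything negative. Unlike DAB, the red product of kits such as RNAscope Red fluoresces without further staining.

First, take a brightfield picture of each field for morphology. Without moving the stage, switch to TRITC/Cy3 and take another. Ordinary widefield equipment will do, although a confocal can help where cells overlap. Use an exposure long enough for faint dots, plus a shorter one if the big cells saturate.

Next, photograph the negative-probe section with those same settings. Treat hazy signal, or signal also present in green, as suspect, since erythrocytes and bone glow on their own.

Then superimpose each pair. Let brightfield define the cells and fluorescence supply the counts, and give dots on a shared boundary to neither cell. Use the negative control to fix limits for dot intensity, dot size and dots per cell, aiming for under 1% of control cells passing. A cell is "not detected" only if it falls short in fluorescence and the positive probe shows that RNA survived.

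After that, measure what brightfield lost. Within each cell class, divide the number positive in fluorescence alone by the total positive in fluorescence, and repeat with slightly stricter and looser limits. This matters because the evidence for masking is narrow and qualitative, and these scoring safeguards have not been formally validated.

Finally, show both views side by side with controls. Give the proportion positive and the signal strength separately, remembering that amplified brightness only roughly tracks abundance. Use markers before assigning most small cells to a lineage.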